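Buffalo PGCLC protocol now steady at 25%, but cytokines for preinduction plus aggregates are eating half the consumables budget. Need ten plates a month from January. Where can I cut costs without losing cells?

Start with BMP4 in the aggregates, which is usually the biggest expense and often in excess. Compare your current dose with half and a quarter of it (200, 100 and 50 ng/ml, for example). If your preinduction contains BMP4 and a WNT agonist, also try none, even if the lower doses disappoint. That pulse may be enough, and more BMP4 can suppress induction in some lines. This is uncertain in buffalo, so test each line, gate on undifferentiated cells rather than BMP4-free wells, and confirm SOX17 and TFAP2C. In the same plate, try full dose for only the first two days, since specification happens early, although buffalo timing may differ.

Next, omit EGF and LIF individually and halve SCF. These mainly support survival and proliferation, so judge by PGCLCs recovered per aggregate, because you can hold 25% while losing cells. About 12 to 16 pooled aggregates per condition should do for screening. Combine the savings and confirm them against your standard in three independent runs, staying one step above the lowest dose that works, unless zero BMP4 does as well.

Volume is the other saving. If you use 200 µl per well, try 100 µl in a well-humidified plate. Microwell plates put many more aggregates in each millilitre, but only pay off if the cytokine saving exceeds the plastic cost and your yield holds.

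Leave the preinduction recipe alone, as it sets competence and is usually the cheaper step. Just stop preinducing more cells than you aggregate.

Before January, get bulk quotes for six months' supply, test and reserve one lot, and freeze single-use aliquots with carrier protein. Even if every reduction costs you cells, that should lower the bill.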